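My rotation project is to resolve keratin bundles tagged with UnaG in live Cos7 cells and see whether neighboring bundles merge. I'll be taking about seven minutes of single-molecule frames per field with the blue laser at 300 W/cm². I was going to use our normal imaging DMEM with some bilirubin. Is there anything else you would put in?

Yes, add glucose oxidase (560 µg/mL) and catalase (400 µg/mL), with 2% w/v glucose, 75 mM HEPES at pH 8 and 300–1000 nM bilirubin.

Your aerated DMEM would forfeit photons. With oxygen scavenged, UnaG goes on blinking, fades about fivefold more slowly in isolation, and is brighter in fixed cells, although live gains aren't quantified. Prolonged light at your setting immobilizes unprotected Cos7 cells, yet this mixture lets them survive your exposure by over three hours.

Compare movement, shape and viability with unexposed cells in each medium, and keep the enzymes unless the cells tolerate them poorly.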